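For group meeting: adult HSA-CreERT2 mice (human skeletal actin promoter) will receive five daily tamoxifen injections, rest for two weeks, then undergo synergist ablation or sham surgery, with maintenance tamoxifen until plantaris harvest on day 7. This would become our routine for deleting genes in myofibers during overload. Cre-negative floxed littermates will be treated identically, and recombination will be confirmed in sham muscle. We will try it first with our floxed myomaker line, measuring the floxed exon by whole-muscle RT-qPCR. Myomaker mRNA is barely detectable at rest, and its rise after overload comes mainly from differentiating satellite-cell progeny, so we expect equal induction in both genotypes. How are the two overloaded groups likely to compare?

Equal induction requires that the nuclei making myomaker after overload keep their floxed exon. Your initial injections should allow that, because quiescent satellite cells are not expected to express the skeletal actin driver. Deletion in resident myonuclei should cost little signal, given that they are a minor source, and identically treated littermates cover the effects of tamoxifen itself.

The satellite-cell progeny must also escape Cre throughout overload, however, and calling the driver myofiber-specific does not ensure that. Skeletal actin switches on during differentiation, so these cells may begin making CreERT2 while they are expressing myomaker. Once they fuse, their nuclei also enter a cytoplasm that already contains it. Maintenance tamoxifen keeps both routes to deletion open through day 7, though evidence for deletion before fusion is mixed across labs.

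Could timing preserve the signal anyway? Myomaker rises before fusion, recombination takes time, and existing mRNA outlasts deletion, so some induction should remain. But equality would require nearly all the day 7 transcript to have been made before Cre could act. With differentiation and fusion proceeding over several days, that is unsafe to assume. Your sham check cannot settle it, because sham muscle contains few differentiating cells or newly added nuclei.

I therefore expect the overloaded Cre-positive mice to show less myomaker induction than their Cre-negative littermates, by an amount that depends on recombination speed and mRNA turnover. That could easily be misread as evidence that resident myonuclei supply the missing transcript, and the same ambiguity would affect other genes tested this way.

For a routine aimed at pre-existing myofibers, keep the five injections and two-week washout but drop the maintenance tamoxifen, accepting that newly fused nuclei will bring in intact alleles.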